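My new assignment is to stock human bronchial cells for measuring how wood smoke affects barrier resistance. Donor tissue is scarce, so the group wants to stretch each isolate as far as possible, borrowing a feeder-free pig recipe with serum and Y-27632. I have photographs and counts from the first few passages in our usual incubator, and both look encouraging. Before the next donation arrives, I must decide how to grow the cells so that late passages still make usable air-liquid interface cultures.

I should choose expansion oxygen deliberately. Pig airway cells expanded in room air for about 30 passages appear healthy but nearly always detach during differentiation, even if oxygen is lowered then. Expansion at 2% O₂ can prevent this. That evidence is slim and may not transfer to humans, so I will split the next isolate between 2% and 21% immediately. Both halves will differentiate at ambient oxygen with Y-27632 retained. Attachment, resistance over three weeks, cilia and mucins at our working passage will decide, because attractive flasks cannot.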